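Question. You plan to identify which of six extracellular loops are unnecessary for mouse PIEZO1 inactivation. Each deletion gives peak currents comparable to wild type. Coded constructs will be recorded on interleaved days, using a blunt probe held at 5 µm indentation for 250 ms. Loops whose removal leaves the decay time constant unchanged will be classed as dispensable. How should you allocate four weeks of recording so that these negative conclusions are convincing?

Model answer. Day-to-day drift might seem the main threat, but interleaving spreads it across the constructs. More important is that a negative conclusion rests on a stimulus assumed to stay constant. When force leaks away during a measurement, the response has two reasons to fall, and removing one can leave the trace much the same. Replication only estimates that misleading trace more precisely.

In this experiment, force on an indented cell can drop by more than half within the hold, and channels probably deactivate as it does. Differences from wild type would shrink, so an essential loop could be declared dispensable with narrow error bars. Laboratories have had mixed results, and the extent of masking must be checked locally.

The time should therefore go to a different assay, since even a severely impaired mutant can have a normal poke time constant. Schedule cell-attached pressure clamp for all six deletions from the first week, with wild type each day. At −60 mV in high-potassium bath, give 500 ms suction steps and average peak divided by final current at three near-saturating pressures. Expect roughly 5 for wild type and 2 for an impaired mutant. Patches also adapt, so reserve time to compare −60 mmHg responses with and without 500 ms of conditioning at −20 mmHg. Class a loop as dispensable under stretch only when both decay and availability match wild type.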